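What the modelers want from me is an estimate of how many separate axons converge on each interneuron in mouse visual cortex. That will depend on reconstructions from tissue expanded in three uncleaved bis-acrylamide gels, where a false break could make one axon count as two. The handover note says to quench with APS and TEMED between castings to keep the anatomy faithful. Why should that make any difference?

My honest answer is that the reason is unsettled. The effect itself is that quenched mouse brain expands with better fidelity. This is working knowledge from the bench, with no quantified comparison behind it, and it is enough for me to build the preparation around.

I would otherwise have treated each gel as finished once it set. Yet a fraction of the cross-linker reacts at one end only. The free vinyl ends cannot be rinsed away, and they can be incorporated when I polymerize the next gel. One possibility is that radicals from the quench use them up, so the networks do not become joined and hold each other back. The other is that hours of warm persulfate, plus the added washing, loosen the gel or what remains of the tissue. I would do the same thing under either account, so the modelers need not wait for a mechanism.

What matters most is that I treat both intervals, because the convergence estimate will inherit whatever shapes I produce.

First, I will denature the embedded slice and let it reach about four times its size in water. Next comes the quench, for which my starting recipe is 0.2% APS and 0.2% TEMED in ultrapure water, without any monomer, gently shaken for 2.5 hours at 37 °C. I will give the gel 30 minutes in 37 °C water and then a room-temperature wash. After casting and washing the stabilizing gel, I will run the quench and both washes again. Only then will I cast the last swellable gel and expand to roughly 15-fold.

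If a monomer soak gels too soon in a well I used for quenching, leftover initiator is the likely culprit, and I will try a fresh well first.

I am booking two 3.5-hour blocks per batch, and the reconstructions will come from slices that have had both.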